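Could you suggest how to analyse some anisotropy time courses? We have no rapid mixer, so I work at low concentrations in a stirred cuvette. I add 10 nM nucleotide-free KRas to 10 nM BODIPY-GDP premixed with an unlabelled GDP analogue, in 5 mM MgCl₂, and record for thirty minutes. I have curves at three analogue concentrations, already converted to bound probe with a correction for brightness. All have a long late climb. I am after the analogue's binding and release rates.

Run one more cuvette before fitting: the same KRas and probe, without analogue, for thirty minutes. Empty KRas can act as if about a quarter of it must slowly leave a non-binding state. Hand mixing does not remove that possibility, and a plain competition model would assign the resulting climb to analogue release.

1. Fit the new curve by numerically integrating one-step binding. Equal concentrations give a long tail anyway, so look for a rise beyond it. Conversion may be too quick to show at your dilution.
2. If there is an extra rise, let non-binding protein become competent at rate ka and revert at rate kb. Set the initial competent fraction to ka/(ka + kb). Otherwise leave this step out.
3. Add reversible binding of each nucleotide to competent protein, fixing the probe's off-rate from a separate chase.
4. Fit all four curves with common constants. The analogue-free curve constrains conversion, while the concentration series constrains the analogue's rates.

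The non-binding state is only inferred from fits, so check each preparation. If conversion and replacement have similar rates, verify release by displacing prebound analogue with saturating probe.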